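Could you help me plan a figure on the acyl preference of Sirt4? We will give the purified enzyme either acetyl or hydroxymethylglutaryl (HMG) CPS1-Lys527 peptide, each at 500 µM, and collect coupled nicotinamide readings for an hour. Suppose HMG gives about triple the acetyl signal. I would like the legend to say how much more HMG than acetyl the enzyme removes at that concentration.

Most people would subtract a no-peptide blank and divide one signal by the other. That can distort this comparison. For acetyl-CPS1, nicotinamide release matches deacylation by mass spectrometry, but for HMG-CPS1 it is two- to threefold higher. The excess depends on the HMG peptide, so the blank misses it. Your threefold preference could become about 1.5-fold, or vanish at this concentration, even though HMG's lower KM makes it the better substrate.

Build the figure this way:

1. Run both peptides through the coupled assay and LC-MS under identical conditions, expecting agreement for acetyl.
2. Stop the LC-MS samples at 0 and 60 minutes with one volume of 0.5% trifluoroacetic acid.
3. Quantify each substrate and the deacylated product against standards, and verify that substrate consumed equals product formed.

The HMG peptide probably prompts NAD⁺ hydrolysis while staying acylated, but unequal ionization could also make MS undercount its conversion, which is why you need step 3. Put the ratio of calibrated product amounts in your legend.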